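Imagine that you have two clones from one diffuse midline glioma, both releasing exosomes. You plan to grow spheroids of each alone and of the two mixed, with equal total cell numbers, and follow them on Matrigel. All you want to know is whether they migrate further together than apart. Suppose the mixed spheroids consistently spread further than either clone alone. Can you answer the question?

Yes, you can. Remember when we need more groups: when we're about to call donor exosomes inactive. In this tumour's spheroids, sibling exosomes don't detectably shift untreated migration, but partly restore migration slowed by the release inhibitor GW4869. There, you test with and without a non-toxic dose, looking for activity in inhibited cells.

Here, your increase is already visible without suppression, and you're proposing no mechanism. So divide migrated area by starting area, compare untreated co-cultures with each monoculture, and report that the clones spread further together.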